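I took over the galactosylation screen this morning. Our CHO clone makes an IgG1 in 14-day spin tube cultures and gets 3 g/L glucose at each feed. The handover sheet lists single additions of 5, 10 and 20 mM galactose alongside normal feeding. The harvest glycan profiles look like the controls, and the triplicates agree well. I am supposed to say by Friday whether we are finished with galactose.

I should retest galactose as a replacement for part of the glucose before dropping it. Precursors added over a full feed can look inactive, however well replicates agree.

At every feed from day 4, I will give f × 3 g/L galactose and (1 − f) × 3 g/L glucose, with f at 0, 0.10, 0.21, 0.42 and 0.83. I will lower f if glucose runs out and keep the smallest useful fraction with acceptable titer.

Labs disagree on this, and dose or timing could explain any benefit, so I will also run identical galactose schedules over full glucose.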